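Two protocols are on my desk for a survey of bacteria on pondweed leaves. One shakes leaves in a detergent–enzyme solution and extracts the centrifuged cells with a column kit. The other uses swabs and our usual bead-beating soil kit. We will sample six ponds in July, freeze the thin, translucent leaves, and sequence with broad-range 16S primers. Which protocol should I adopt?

The choice turns on how much force reaches the living support under the film I want. When a support holds molecules that a measurement cannot distinguish from its target, abrasion makes it part of the sample. Lifting the film off and separating it before breaking any cells should limit that.

These leaves are only a few cells thick, and their chloroplast genes will amplify with our primers. A swab could tear them, and beads could then open whatever fragments came along. I would lose bacterial depth and might report the ponds as poorer than they are.

In frozen kelp and red seaweed, washing can give fewer chloroplast reads than swabbing, probably by sparing host cells. The evidence is thin, though, and the advantage is unclear in green seaweed, so I favour the wash provisionally.

I will run both protocols on triplicate portions first. For the wash, 2 g of leaves go into sterile phosphate-buffered saline with 1% BFR Peroxyvir for two hours at 25 °C and 180 rpm. A 15-minute spin at 300 × g removes fragments, and spinning the remaining liquid for 10 minutes at 10,000 × g collects cells for bead-free GeneJET extraction. With kelp, inhibitor removal is a better guide than yield, so I will also amplify these extracts neat and diluted tenfold and hundredfold, purifying further if only dilutions work. I will adopt the wash if it lowers the chloroplast share while keeping good bacterial counts and agreement among replicates.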